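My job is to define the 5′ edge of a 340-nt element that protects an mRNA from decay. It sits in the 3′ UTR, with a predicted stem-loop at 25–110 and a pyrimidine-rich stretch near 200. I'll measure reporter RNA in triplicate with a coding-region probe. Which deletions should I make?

Losing the probe site isn't an issue, since it lies outside everything I'll delete. But advancing from one end will leave some constructs with a fraction of a structure, and removing one member of a pair can turn the other loose. Enhancers do this: losing sites that restrain a repressor silences them, until the repressor's sites go too.

My orphan would be the downstream stem arm, which might pair with the core. If so, I'd put the edge near 25 when it could lie beyond 110.

I therefore won't treat a string of dead constructs as proof of required RNA. Alongside shallower cuts, I'll start constructs at 115, 122 and 130, past the entire stem-loop, and continue inward until even removing the next domain brings no recovery. The edge goes at the start of the shortest reliably protective construct, even if longer ones are inactive.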